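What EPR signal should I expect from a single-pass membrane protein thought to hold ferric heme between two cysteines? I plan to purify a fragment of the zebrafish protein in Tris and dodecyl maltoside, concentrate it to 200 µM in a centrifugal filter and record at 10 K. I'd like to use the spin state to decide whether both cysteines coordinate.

**Best answer**

Your prediction depends on a carrier substance being inert, although it will greatly outnumber the protein and you are trying only one. Minor interactions add up at that excess. Cytometrists meet this with albumin, which at blood-like levels can inflate a protein's target-binding signal while negative controls stay flat.

Your carrier is the detergent, which can change heme coordination. A transferrin receptor fragment looks two-thiolate by absorption in Triton X-100, but like its cysteine mutants in dodecyl maltoside. An intact two-thiolate site should give a rhombic low-spin signal. If yours loses a ligand, you may see high-spin heme and wrongly reject your model. Not all fragments respond, so this needs checking.

Before booking EPR time, purify a second portion using 1% fresh Triton for extraction and 0.1% thereafter. Take absorption spectra of both, before and after concentrating. Two bands near 370 and 450 nm suggest two thiolates, while one near 385 nm suggests a single thiolate or free hemin. If the preparations differ, run EPR on both, and make any mutant comparisons in the detergent that retains the pair.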